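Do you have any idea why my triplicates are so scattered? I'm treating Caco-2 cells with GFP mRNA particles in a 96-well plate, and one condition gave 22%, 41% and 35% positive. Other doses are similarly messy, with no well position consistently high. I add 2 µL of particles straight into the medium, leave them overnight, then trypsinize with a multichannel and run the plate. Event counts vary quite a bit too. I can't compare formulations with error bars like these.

My first suspect is the 2 µL addition. An error of half a microlitre changes the dose by 25%, and a small drop can stay on the tip or wall, or spread unevenly. Dilute each dose into enough complete medium for all its replicates plus some spare, mix gently, and replace the medium with 100 µL per well. Prepare these just before use, with the same timing for every formulation.

The variable event counts suggest harvesting contributes too. Caco-2 cells come off in sheets, and the cells at island edges often transfect best, so partial recovery skews the percentage. Wash twice with calcium- and magnesium-free PBS, add 40 to 50 µL of 0.25% trypsin-EDTA, and allow about 10 minutes at 37 °C, checking under the microscope. Pipette ten times, quench with 150 µL of PBS containing 2% serum and 2 mM EDTA, and check that the wells are empty. Have the cytometer mix before sampling, and aim for at least 5,000 live singlets.

Uneven seeding is the third candidate, since Caco-2 cells become harder to transfect as they pack together. Seed a single-cell suspension at around 10,000 to 15,000 per well, remixing the reservoir often, and rest the plate for 20 minutes on the bench before incubating. Dose at a consistent 50 to 70% confluence.

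One plate should separate these. Dose six wells your usual way and six from a premix, and photograph them before dosing and before harvest. If the premix tightens things, it was the addition. If GFP looks even between wells but the flow results scatter, it's the harvest, and if expression tracks starting confluence, it's the seeding. A CV of about 10% or less is a reasonable target, against roughly 30% now.

Should it stay noisy, move to 48- or 24-well plates, which are more forgiving. For the final comparison, repeat on three days with a reference formulation on each plate, and record median GFP intensity as well as percent positive.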